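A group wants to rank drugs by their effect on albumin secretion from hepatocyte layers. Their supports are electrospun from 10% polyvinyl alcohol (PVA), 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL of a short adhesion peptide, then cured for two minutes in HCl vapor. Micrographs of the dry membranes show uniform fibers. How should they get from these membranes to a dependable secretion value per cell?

Work backward from the measurement. Secretion per cell depends on drug exposure and on whether cells form layers or clumps. Layers depend on adhesion, which depends on the peptide present at seeding. That amount is the peptide spun in minus everything lost to the baths.

Curing stabilizes the fibers but does not secure the peptide. If the acid is rinsed away with water or medium, peptide escapes over about a day, leaving an intact membrane no more adhesive than plain PVA. Raising the loading does not rescue it. The loss itself must be prevented, and strong base does this without separate coupling. Since base cannot restore what has already left, **the first liquid after curing must be NaOH.**

1. Cure promptly after spinning and store dry under vacuum.
2. Immerse directly in 1 M NaOH for 12 hours at room temperature. It is corrosive, so protect your skin and eyes.
3. Wash with medium until the pH stays at that of fresh medium.
4. Mount in wells and expose to ultraviolet light for 12 hours.
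5. Soak in medium for 6 hours at 37 °C.
6. Seed 30,000 to 100,000 cells in 500 µL per well of an eight-well plate.

Verify retention with fluorescent peptide, measuring liquid and membrane after 24 hours in water or NaOH, then after another day in water. Use pH-matched standards and a dye-only alkali control. Verify adhesion a few hours after seeding by shaking at 50 rpm for 10 minutes and counting attached and floating cells, with NaOH-treated, peptide-free membranes as the reference. Test membrane extracts for toxicity too.

Once layers form, dose them, divide secreted albumin by collection time and viable cell number, and compare with vehicle wells. The retention mechanism is unknown and persistence over weeks is unproven, so check retention across your dosing period.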